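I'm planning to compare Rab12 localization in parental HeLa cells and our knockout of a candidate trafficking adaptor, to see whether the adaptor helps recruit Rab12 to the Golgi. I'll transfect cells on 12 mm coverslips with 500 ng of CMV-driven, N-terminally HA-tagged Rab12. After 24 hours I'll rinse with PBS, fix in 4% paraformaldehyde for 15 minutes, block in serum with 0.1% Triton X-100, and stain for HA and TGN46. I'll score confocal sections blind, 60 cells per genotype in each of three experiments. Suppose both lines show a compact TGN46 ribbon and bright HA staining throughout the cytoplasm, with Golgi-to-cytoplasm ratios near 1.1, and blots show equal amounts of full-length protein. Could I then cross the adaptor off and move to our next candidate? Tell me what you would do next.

A ratio near 1.1 in parental cells means the assay has detected almost no Golgi recruitment, so the knockout had almost nothing to lose. The question is why the parental signal is missing.

Degradation and unequal expression are poor explanations, given equal amounts of full-length protein. The compact TGN46 ribbon argues against a disrupted Golgi or failed fixation, and bright HA staining shows that antibody gets in. An N-terminal tag leaves the C-terminal prenylation cysteines free, so its position is appropriate. Blind scoring of 180 cells per genotype should reveal a substantial difference, provided there is contrast to score.

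That contrast depends on what happens to each new Rab12 molecule. It must bind Rab escort protein, be geranylgeranylated, and be activated at a membrane to avoid removal by GDI. A CMV promoter and 500 ng of DNA on a small coverslip can supply far more protein than those steps handle, leaving the surplus soluble. Paraformaldehyde then crosslinks that surplus in place before Triton arrives, and the antibody labels it just as well as the membrane-bound form. A Golgi pool could therefore be present in parental cells, absent in the knockout, and hidden in both. The blot would not distinguish these pools. Masking remains an inference, since Rab12 may simply not concentrate at the Golgi under these conditions, but it fits the bright, diffuse staining. Results differ between labs on whether cytosolic Rab12 hides a Golgi pool.

Using less DNA would reduce the surplus, although even normally expressed Rabs have a cytosolic pool. Letting soluble protein escape before fixation tests the explanation more directly, because membrane-anchored Rab12 should largely stay behind.

The adaptor should stay on the list. Confidence is high that this result cannot exclude it, and moderate that removing the cytosol will uncover a Golgi pool. The next step is to repeat the comparison with a brief extraction before fixation, typically 0.05% saponin in a cytosol-like buffer for 30 to 60 seconds, alongside unextracted coverslips. The genotypes should be compared only if parental cells then show clear Rab12 enrichment on an intact TGN46 ribbon.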